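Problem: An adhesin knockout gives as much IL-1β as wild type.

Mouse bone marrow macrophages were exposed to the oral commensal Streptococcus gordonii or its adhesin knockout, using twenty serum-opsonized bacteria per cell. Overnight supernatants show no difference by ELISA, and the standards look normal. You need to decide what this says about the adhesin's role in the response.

Matching the inoculum does not match the number of bacteria internalized. Heavier ingestion of the knockout can disguise a weaker stimulus.

Repeat with both strains, opsonized and untreated. Alongside IL-1β, measure uptake by killing external bacteria with antibiotics, washing, lysing, and plating.

Counts alone cannot explain the tie, since release may not require ingestion and opsonization may dampen it. Add cytochalasin D, confirming blockade in each strain, or adjust inocula until internal loads match. Suspect masking only if excess knockout uptake comes with reduced release under blockade or a deficit at matched loads.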